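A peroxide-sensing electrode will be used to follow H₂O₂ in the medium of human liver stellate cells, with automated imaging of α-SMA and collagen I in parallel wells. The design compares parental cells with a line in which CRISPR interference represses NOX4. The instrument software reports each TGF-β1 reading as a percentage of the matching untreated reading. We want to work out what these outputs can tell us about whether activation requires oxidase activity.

Start with what the electrode sees, which is peroxide production minus clearance. Assume for simplicity that the sources add:

R = N₄ + N₁ + S − C.

Here R is the net rate, N₄ and N₁ come from NOX4 and NOX1, S covers other sources, and C is clearance.

The software reports 100 × R(treated) / R(untreated). Rates of 1 and 1 give 100%, but so do rates of 3 and 3. A flat response therefore cannot show that peroxide is scarce. Repressing NOX4 also leaves N₁ in the equation, so continued activation cannot show that oxidases are dispensable.

Both problems occur in pooled CRISPR-edited hTERT-HSC, where the induced rise disappears, the baseline is higher, and NOX1 sustains activation with no increase in expression. Results differ between labs, and your repression system is different, so check each term.

1. To recover R, calibrate the electrode against H₂O₂ standards and calculate H₂O₂ / (mg protein × hours). Compare the lines 24 hours after vehicle or 2 ng/mL TGF-β1, cross-check with Amplex Red, and image markers at 48 hours.
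2. To identify the remaining sources, profile oxidases and partners, including p22phox, by RT-qPCR and immunoblot. Retain every detectable oxidase, since an unchanged term need not be zero.
3. For an optional screen, use 2.5 µM diphenyleneiodonium with a viability check. Other flavoproteins are also inhibited, so genetic confirmation is needed.
4. To reduce N₁, transiently silence NOX1 in both lines beside scrambled controls. Confirm protein loss and repeat the measurements.
5. To exclude a peculiarity of the engineered line, repeat with single and combined knockdowns in unmodified cells and a second line.

Impairment only when both terms are reduced means redundancy. A persistently high R points towards S, while induction at low R allows you to consider independence. Export the calibrated rates and base the conclusion on the combined depletion.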